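How can a part be broken while the test for it stays positive?

Lidocaine makes mouse nerves release a signalling peptide. At 10 mM, this requires two ion channels. At 30 mM, another mechanism, drawing partly on internal calcium, drives release even from nerves lacking both, and the channels appear unnecessary.

Similarly, a fragment of the protein Alix holds its partner Gag at two sites. A mutation can destroy one contact, yet the proteins still purify together through the other. In both cases, the measurement pools two routes, and the survivor conceals the loss.

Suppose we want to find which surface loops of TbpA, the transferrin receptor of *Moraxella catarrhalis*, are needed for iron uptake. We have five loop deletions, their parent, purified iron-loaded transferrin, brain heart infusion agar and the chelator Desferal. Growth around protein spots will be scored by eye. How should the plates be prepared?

Growth, like peptide release or co-purification, is an endpoint that more than one route can reach. TbpA corresponds to the channels or the broken contact. The survivor is probably uptake of iron released from transferrin, involving the transporter CopB. If it operates, essential loops will be scored as dispensable.

It is therefore unsafe to choose the least Desferal that suppresses a lawn. At 20 µg/ml the background is clean, yet cells with no TbpA grow fully on transferrin. Titrate from 10 to 50 µg/ml with the parent and a TbpA-null mutant, and accept only concentrations where the null fails and the parent thrives, typically 30–50.

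Unlike lidocaine, the chelator must go up, and it can overshoot: at 40–50 µg/ml, losing CopB stops growth despite intact receptor genes. Score every deletion at both ends of the accepted range, with the null alongside.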